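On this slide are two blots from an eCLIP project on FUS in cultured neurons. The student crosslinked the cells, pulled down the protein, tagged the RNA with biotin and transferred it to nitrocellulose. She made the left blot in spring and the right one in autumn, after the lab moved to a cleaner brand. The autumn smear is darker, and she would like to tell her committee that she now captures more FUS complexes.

She can't say that yet. Nitrocellulose also keeps some non-crosslinked RNA, often nearly a tenth of the signal and sometimes a fifth or more, and a cleaner brand can keep more. Few products have been examined, so she should measure hers. She runs equal samples, with and without UV, on both brands. At one unsaturated exposure, she subtracts background and divides untreated by treated signal in the region she'd cut. That estimates the share. If it's high, she should compare libraries before abandoning the brand, because enrichment over input usually changes little.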